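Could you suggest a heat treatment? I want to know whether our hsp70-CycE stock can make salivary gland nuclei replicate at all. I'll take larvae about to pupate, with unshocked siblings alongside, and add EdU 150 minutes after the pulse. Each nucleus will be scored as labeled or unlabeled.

Natural S phases are the obvious worry, but few remain at that age, and your siblings will reveal them.

You are also choosing the strength of a trigger, and overdoing one can spoil the product. Excess of a short diamine crosslinker, for instance, lowers a polymer's softening temperature, probably by forming rings instead of bridges. In these glands, 37 °C staggers S phase entry, probably through uneven recovery of transcription, so people who need synchrony use 35 °C.

Staggering matters only if you score stages or sample early. You want a yes or no at 150 minutes, and labeling becomes complete two to three hours after a 37 °C shock.

Use the customary 30 minutes at 37 °C, with recovery at room temperature. Label in 4 µM EdU for 7–10 minutes and fix. Widespread labeling, against little in the siblings, means that your stock works.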